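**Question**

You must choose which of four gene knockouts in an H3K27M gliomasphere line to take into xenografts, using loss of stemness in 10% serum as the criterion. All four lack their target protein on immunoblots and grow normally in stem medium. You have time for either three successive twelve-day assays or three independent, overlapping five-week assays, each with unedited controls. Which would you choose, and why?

**Model answer**

Incomplete editing is the usual concern, but the immunoblots address it. The real issue is that candidates will be ranked by inability, which cannot be told from delay until the slow performers have had their turn. Sulfonamide-resistant E. coli illustrate this: they seem absent from drug plates at the customary two days, yet form colonies within about a week.

Here the unedited controls need the time. They flatten and die back along with the knockouts, and may regain spheres only after two to three weeks of losses. Twelve days would compress the differences, and the best candidate could be dropped.

Choose the five-week assays. Seed a million cells per T25, feed through the die-off without discarding floating cells, and count new spheres at weeks four to five, when the contrast can be all-or-none. Profile spheres and adherent cells separately, as adherent controls can silence the target and resemble knockouts.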